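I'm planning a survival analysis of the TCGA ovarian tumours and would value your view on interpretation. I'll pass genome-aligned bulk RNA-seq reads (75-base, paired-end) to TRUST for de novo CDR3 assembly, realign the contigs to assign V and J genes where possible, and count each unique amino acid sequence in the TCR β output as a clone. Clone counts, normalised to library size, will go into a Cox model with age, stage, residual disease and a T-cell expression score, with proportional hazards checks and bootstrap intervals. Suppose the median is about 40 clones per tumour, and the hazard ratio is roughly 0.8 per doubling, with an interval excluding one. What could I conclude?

The interpretation depends on what makes one tumour yield 40 sequences and another 80. Bulk RNA-seq captures very few reads spanning the TCR β junction, so 40 is a tiny sample of a repertoire that probably contains thousands of clones or more. At that depth, most additional junction reads reveal another sequence. Two tumours with identical repertoires could give nearly twofold different counts simply because one has twice as much TCR RNA.

Library-size normalisation doesn't cancel this, because the relevant sampling depth is the number of TCR reads, which varies with T-cell content, receptor expression and RNA quality. Your expression score helps, but it is an imperfect proxy, and the clone count is effectively a second measurement of infiltration. When two imperfect measurements track the same prognostic factor, both can retain an association. A hazard ratio of 0.8 is modest enough to arise that way, and neither bootstrapping nor proportional hazards checks would expose it.

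Unique output sequences also aren't necessarily distinct clones. With 75-base reads, TRUST can return partial CDR3s, so one receptor may appear as several different amino acid strings. Realigning for V and J assignment doesn't merge them. A constant inflation would cancel in a per-doubling estimate, but fragmentation depends on coverage and clone abundance, so it will vary between tumours. This could distort the estimate in either direction, although I expect sampling depth to matter more.

You could conclude that recovering more TCR β sequences is associated with about 20% lower hazard per doubling, conditional on your covariates. The likeliest explanation is T-cell abundance, and you have not shown an independent benefit of clonal diversity. To test that, keep complete productive CDR3s, collapse compatible fragments, and compare diversity at equal numbers of junction-supporting read pairs. I would expect the association to weaken. If too few reads remain, you will need targeted TCR sequencing.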